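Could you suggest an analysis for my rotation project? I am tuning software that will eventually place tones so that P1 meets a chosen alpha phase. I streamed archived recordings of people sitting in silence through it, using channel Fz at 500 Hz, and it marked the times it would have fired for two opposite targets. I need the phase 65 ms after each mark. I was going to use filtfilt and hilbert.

Go ahead with those functions. They become misleading when a real stimulus evokes a response, which the filter can smear into earlier samples, drawing opposite conditions together. Your marks were added afterward to silent recordings, so no response follows them.

Find each person's alpha peak f, run filtfilt over the whole recording with a passband of 0.75f to 1.25f, and take the angle of the hilbert output 65 ms after every mark. Drop marks near the file edges, then compare each condition's circular mean with its intended phase.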